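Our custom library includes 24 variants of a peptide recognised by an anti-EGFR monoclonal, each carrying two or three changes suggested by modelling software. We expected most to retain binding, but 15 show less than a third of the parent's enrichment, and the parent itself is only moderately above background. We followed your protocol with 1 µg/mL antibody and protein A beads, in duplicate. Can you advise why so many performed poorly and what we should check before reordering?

Most likely many of the changes really do weaken binding. Modelling predicts peptide affinity poorly, and with two or three substitutions, one bad choice is enough. However, your modest parent signal means a third of it may be background, so those 15 cannot yet be ranked.

We would check these in order:

1. The changes may hit contact residues. See whether failures share altered positions, particularly aromatics, prolines or cysteines. If so, preserve those positions.
2. The parent may bind weakly. Many anti-EGFR antibodies recognise folded epitopes that short peptides only partly mimic. Try longer or shifted versions, and avoid reducing agents if a disulfide is required.
3. Capture may be poor. Protein A binds mouse IgG1 and most rat IgG weakly, so use protein G for those.
4. Counts may be too low. Check input abundance and duplicate agreement, and sequence deeper if you have only tens of reads.
5. Changes outside the epitope can also move enrichment either way. If your parent has no cysteine, check whether the failures gained one, since in PepSeq that tends to lower enrichment wherever it sits. If so, reorder those with serine there for comparison.

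Before reordering, rerun the existing library at 0.1, 1 and 10 µg/mL with suitable, excess beads and an isotype control. If the parent strengthens while variants stay low, the losses are probably real. If it stays weak, test the synthetic parent by competition ELISA against the EGFR ectodomain.

For the next order, include each substitution singly, an alanine scan and three encodings per peptide, then combine only the tolerated changes.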